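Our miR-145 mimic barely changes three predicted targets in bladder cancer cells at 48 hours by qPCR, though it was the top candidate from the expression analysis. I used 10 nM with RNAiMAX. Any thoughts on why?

I'd first suspect that those genes are weak or false targets in your cells, as many predictions are, but check delivery before dropping them. Your 10 nM and 48 hours are reasonable.

1. The targets may respond little at the mRNA level. Even real ones often fall only 20 to 40%. Measure FSCN1, a validated miR-145 target in bladder cancer, and blot for your candidates at 72 hours.

2. Delivery may be poor. An siRNA against a housekeeping gene should give at least 70 to 80% knockdown. If it doesn't, try reverse transfection and adjust lipid and cell density. High miR-145 by qPCR proves little, because it includes mimic trapped in endosomes.

3. The mimic may be wrong or degraded. Confirm that it matches the arm used for prediction, usually 5p, and use a fresh aliquot.

One plate should separate these: run 10 and 30 nM mimic, matched negative controls and the siRNA, harvesting at 24 and 48 hours. If only the siRNA works, suspect the mimic. If FSCN1 also falls, use RNA-seq to find better targets.

If your candidate came from tumour versus normal tissue, bear in mind that miR-145 is abundant in smooth muscle, so its ranking may reflect less muscle in the tumour samples.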